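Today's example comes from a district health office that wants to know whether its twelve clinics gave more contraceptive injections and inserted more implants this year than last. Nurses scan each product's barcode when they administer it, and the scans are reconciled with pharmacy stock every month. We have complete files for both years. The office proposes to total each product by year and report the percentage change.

Notice that every entry comes from a scanner. No woman had to decide what to mention to an interviewer.

Why does that matter? When a survey simply asks women what they are doing to avoid pregnancy, substantial modern use can go unmentioned. Describing and asking about each method can, in some places, double reported implant and injectable use. The modern gain can rival the gain in withdrawal and periodic abstinence when every method counts, and you should expect it to be larger when each woman is classified by her most effective method. Findings differ between research groups, so with a survey you would check this in a local pilot, recording answers before and after the prompts.

Here, however, an injection enters the file whether or not its recipient would ever bring it up. Prompting has nothing to recover, and the office's proposal is right. For each product, subtract last year's total from this year's, divide by last year's, and multiply by 100. Report that as the change in services delivered, with no upward adjustment.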